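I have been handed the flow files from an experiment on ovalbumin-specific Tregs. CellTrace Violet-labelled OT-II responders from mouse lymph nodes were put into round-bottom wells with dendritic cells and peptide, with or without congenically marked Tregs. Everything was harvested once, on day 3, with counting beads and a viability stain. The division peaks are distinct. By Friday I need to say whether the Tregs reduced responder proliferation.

I should compare the day 3 samples directly, in the ordinary way. I will gate on live responders, exclude Tregs by their congenic marker, and use the beads to get cells per well. After fitting the peaks, I will calculate the expansion index as ΣNᵢ/Σ(Nᵢ/2ⁱ), with Nᵢ cells in generation i.

Is one harvest enough? I would doubt it if these cells had responded inside a mouse. There, divided responders leave the draining node, and antigen-specific Tregs appear to hold them back as well as slow their division. Even on day 3, a suppressed node can therefore contain more responders with dimmer dye. I would then need absolute counts and dye profiles on consecutive days from node, spleen and target tissue.

But my cells did all their dividing in wells. None could emigrate, so collecting a well samples the whole surviving population. Extra sites or an egress blocker have no role here. If the Treg wells show less dilution and fewer responders at similar viability, I will report suppression.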